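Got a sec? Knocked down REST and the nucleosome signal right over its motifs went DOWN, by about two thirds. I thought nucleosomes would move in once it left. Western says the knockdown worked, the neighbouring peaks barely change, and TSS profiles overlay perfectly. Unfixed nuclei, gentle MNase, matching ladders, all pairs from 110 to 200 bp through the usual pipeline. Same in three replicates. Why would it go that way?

My best bet is that much of that peak was REST itself. In unfixed nuclei with gentle MNase, REST and its corepressors could protect roughly 120 to 140 bp, enough to pass your 110 to 200 bp filter, and the pipeline would call that a nucleosome. Removing REST then removes the peak, while the real nucleosomes next door can stay put. This may not hold for every protocol, so check it in yours.

The second possibility is a fragile or partly unwrapped nucleosome that depends on REST, perhaps through a recruited remodeller. Less likely, a nucleosome is there but becomes harder to release as the site closes, although I'd expect the neighbours to drop too. Your controls argue against a general digestion difference.

Start by plotting fragment length against midpoint position around the motifs, including any shorter reads you discarded. Then profile about 122 to 137 bp for the central signal and 162 to 188 bp for the neighbours, which keep some linker in a gentle digest. Skip the lengths between, where the two can overlap. Adjust the limits on your control plot and apply them to both conditions. Loss of mostly short fragments with ends fixed near the motif favours a REST footprint.

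Size alone won't settle it, so follow with H3 and REST ChIP from the same gentle digest in both conditions, plus input. qPCR at five to ten sites is enough. Central fragments carrying REST but little H3 would confirm the footprint, whereas H3 that falls on knockdown supports a nucleosome. If that's ambiguous, repeat the H3 ChIP across a fourfold MNase series, keeping fragments down to 50 bp. Central H3 that fades with digestion suggests a fragile nucleosome.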